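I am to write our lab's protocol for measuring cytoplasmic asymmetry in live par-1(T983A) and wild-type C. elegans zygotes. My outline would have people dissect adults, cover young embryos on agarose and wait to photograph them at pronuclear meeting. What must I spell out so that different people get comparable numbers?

Numbers from that outline could pass off preparation effects as phenotype, since this mutant can behave erratically when compressed. I have a suspicion about squashing during polarization, and another about leaving the mother early. I'll compare gradient means and scatter in both strains, mounted early or late, with or without spacers.

My first shot at a fix is accepting only zygotes already in pronuclear migration, or just meeting, when covered. Two pronuclei alone won't count, and we'll judge before viewing fluorescence. If early embryos differ, that rule goes in for every genotype.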